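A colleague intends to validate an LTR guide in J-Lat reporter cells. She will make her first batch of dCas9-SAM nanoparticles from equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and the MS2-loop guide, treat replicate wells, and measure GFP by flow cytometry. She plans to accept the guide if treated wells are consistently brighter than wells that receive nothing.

GFP in such wells can come both from guide-directed activation and from excess MPH, which can activate this reporter without targeting, to an uncertain degree. Replication cannot separate the two. She should make her first batch at 0.8 : 0.00625 : 1 by weight (dCas9-VP64 : MPH : guide) and pair it with an equally dosed batch differing only in having a scrambled MS2-loop guide. If that control brightens the cells, her first adjustment should be less MPH. She should accept the candidate when it clearly outperforms its scrambled partner.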